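Anchoring enzymes on yeast fat droplets is supposed to speed a pathway by gathering its steps together. Yet anchoring several can yield less than anchoring the best alone, probably because the droplets have only so much surface to offer.

Test strips using one antibody for capture and detection have a similar weakness. More detector can give a fainter line, apparently by covering target sites before the capture antibody reaches them. Both additions seem to crowd out something useful.

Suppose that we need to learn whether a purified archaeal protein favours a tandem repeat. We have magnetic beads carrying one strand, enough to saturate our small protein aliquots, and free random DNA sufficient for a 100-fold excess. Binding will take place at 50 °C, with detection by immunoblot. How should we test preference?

Mixing everything would make protein the contested resource, like droplet surface or target sites. Free DNA could keep it off the beads, suggesting indiscriminate binding. For beads this is a suspicion, drawn from gel shifts, where 100-fold random DNA can abolish binding of a strongly selective protein's probe, probably by outnumbering it.

Settle the question by offering one DNA at a time, and include the opposite strand, which may be the better target. Measure affinities for both strands, the duplex and matched scrambles, using surface plasmon resonance at equal, low DNA density. Start at 50 to 800 nM protein, and compare apparent dissociation constants before calling anything nonspecific.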